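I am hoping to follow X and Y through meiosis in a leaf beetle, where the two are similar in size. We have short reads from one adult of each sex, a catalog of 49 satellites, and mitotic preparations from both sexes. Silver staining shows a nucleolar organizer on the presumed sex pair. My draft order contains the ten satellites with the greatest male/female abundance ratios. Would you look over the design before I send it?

I would reassign at least five of those places to families chosen whatever their ratio. A satellite near the X centromere and at the Y tip could be your best marker while scoring exactly 1. A large Y block also scores near 1 if autosomal copies dominate. Meanwhile, your leading candidate could be an autosomal cluster that happens to be megabases longer in that male.

Begin this reserved group with sex-chromosome satellites from related beetles. Given your silver staining, next take families sharing a RepeatExplorer supercluster with ribosomal DNA. Complete it with clearly tandem families, both the commonest and some around 0.1–0.25% of the genome.

Spend the rest on families with library-normalized male/female ratios of at least 2 or below 0.75, or with no female reads. Work downward by abundance in each direction, retaining scarce, strongly male-biased families as possible Y-only markers.

These proportions have thin support, so screen several beetles of each sex before studying meiosis. Record where the sites lie, their number and their intensity. If a probe labels both chromosomes, orient the arms with a second color.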